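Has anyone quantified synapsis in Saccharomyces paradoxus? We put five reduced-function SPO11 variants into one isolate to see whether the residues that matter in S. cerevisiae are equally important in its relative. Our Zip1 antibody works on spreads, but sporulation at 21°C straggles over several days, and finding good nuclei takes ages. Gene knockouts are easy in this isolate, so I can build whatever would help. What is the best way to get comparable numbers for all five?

Budget for more microscope time, and resist the obvious knockout, ndt80Δ. It would fill your slides with prophase nuclei while changing the trait you are measuring. In S. cerevisiae, an extended cold arrest takes some very weak spo11 alleles from scarce synapsis to Zip1 lines in the large majority of nuclei, yet does little for others. An important residue could look dispensable. An arrested wild type would not alert you, since its recombination hardly shifts.

Use homozygous diploids that retain NDT80, and first confirm that a Red1 antibody recognizes your species. Red1 lets you pick out prophase cells from a mixed population. Run a 21°C time course per variant, and spread when Red1-positive nuclei and synapsis are most frequent.

Sort at least 100 Red1-positive nuclei into none (zero or one Zip1 line), partial (two or more) and full (lines throughout). Compare (partial + full) / total scored, and verify the order one sample earlier and later.

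I know of no direct evidence on this bias in S. paradoxus. You could check by running arrested derivatives alongside, treating them as a test of what extra time permits.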